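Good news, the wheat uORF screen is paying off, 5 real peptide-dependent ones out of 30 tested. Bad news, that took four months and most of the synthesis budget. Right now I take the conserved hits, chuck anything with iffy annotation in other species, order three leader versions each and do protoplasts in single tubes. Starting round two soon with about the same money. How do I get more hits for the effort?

I'd screen with two constructs per candidate, move to plates, and spend the savings on more candidates. Five in 30 is a respectable rate, so cost per test is probably easier to improve than hit rate.

Start with the wild type and a frameshifted version that changes the peptide but preserves the start context, length and stop position. That pair asks directly about peptide dependence. Save start codon knockouts and synonymous controls for the hits. Ordering pairs turns the same 90 syntheses into 45 candidates. Making the mutants by PCR stretches that further, but is only worthwhile if money is tighter than time. Uncloned fragments dropped into a Golden Gate reporter are usually cheaper than finished plasmids.

Put both luciferases on one plasmid and transfect in 96-well round-bottom plates with a multichannel pipette. Try 20,000 to 50,000 protoplasts and 2 to 5 micrograms of DNA per well, reading after 16 to 24 hours. Run three wells per construct on two separate preparations, with a known hit pair on every plate. Pilot this with your five hits and a few negatives before ordering, and use strip tubes if plates prove too noisy.

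For selection, stop discarding candidates over poor annotation in other species, which often says little about the uORF. Check those against transcript assemblies or RNA-seq. Even fusion to the main CDS in distant species needn't disqualify one, since real regulators can have fused splice variants. Among homologous RefSeq transcripts matching both ORFs (at least ten), work out the fraction fused and set aside candidates at 0.3 or more. That cutoff is rough, so check that it keeps known plant regulators, and treat candidates just below it as unresolved but eligible for testing. Rank by synonymous changes under a conserved peptide, a conserved C-terminus and stop position, and ribosome footprints where available. Test one homoeologue per family, and move relatives of validated uORFs up if novelty isn't essential. See whether your five hits rank well, without tuning too closely to so few.

Finally, revisit the best of your 25 negatives. Some peptides only act when a metabolite is present, so where the main gene suggests one, such as sucrose or a polyamine, retest with it. Those constructs are already paid for.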